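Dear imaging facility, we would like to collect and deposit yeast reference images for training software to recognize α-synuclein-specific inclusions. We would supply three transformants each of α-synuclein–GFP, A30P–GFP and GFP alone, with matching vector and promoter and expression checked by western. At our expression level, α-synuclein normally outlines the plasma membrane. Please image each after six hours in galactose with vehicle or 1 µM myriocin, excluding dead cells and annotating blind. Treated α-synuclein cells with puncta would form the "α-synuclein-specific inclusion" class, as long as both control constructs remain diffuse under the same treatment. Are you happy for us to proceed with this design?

A cell in this experiment spends six hours making α-synuclein while its sphingolipid supply falls. The new protein binds the inner face of the plasma membrane and goes wherever that membrane goes. As myriocin changes the lipid composition, the membrane may form clustered domains or infoldings, and disturbed trafficking may leave material in internal compartments. Any of these could concentrate bound GFP into a bright spot without α-synuclein assembling into anything.

In the neighboring cultures, free GFP stays in the cytosol, and so does most A30P, which binds membranes poorly in yeast. Their membranes could undergo exactly the same rearrangement while both signals remained diffuse. Your criterion would therefore be met either by true inclusions or by altered membrane that many bound proteins would reveal. Once deposited, that ambiguity would pass into any software trained on the images.

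The other risks are well covered. Dying cells can develop bright spots, but you exclude them. Matched vectors, westerns and three transformants address expression differences and clonal oddities. Vehicle cells experience the same mounting and wait on the slide, so they would expose puncta caused by handling alone. Blind annotation prevents biased scoring, although it cannot separate two structures that look alike.

Before we collect the reference set, please add one control: an unrelated protein that binds the inner face of the plasma membrane, such as GFP carrying the Ras2 membrane anchor, expressed at a comparable level and imaged with vehicle and myriocin. If it keeps a smooth outline while α-synuclein forms puncta, general membrane rearrangement becomes much less likely, and we will proceed with your proposed class. If it forms similar puncta, we will deposit the images as myriocin-induced puncta of membrane-associated proteins, without calling them α-synuclein-specific.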